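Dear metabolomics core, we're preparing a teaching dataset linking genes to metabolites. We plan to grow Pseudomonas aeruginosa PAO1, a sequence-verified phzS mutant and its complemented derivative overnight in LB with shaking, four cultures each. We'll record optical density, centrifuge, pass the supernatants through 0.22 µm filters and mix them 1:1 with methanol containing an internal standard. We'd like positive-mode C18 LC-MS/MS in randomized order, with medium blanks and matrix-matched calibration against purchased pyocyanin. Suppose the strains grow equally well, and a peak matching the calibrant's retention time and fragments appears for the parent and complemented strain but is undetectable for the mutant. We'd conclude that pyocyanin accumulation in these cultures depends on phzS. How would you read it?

PhzM methylates phenazine-1-carboxylic acid, and PhzS converts the product to pyocyanin, so the supposed pattern agrees with the pathway. The question is whether sample handling could produce the same pattern artificially.

Filter membranes can adsorb phenazines, and calibration standards added after filtration would not correct that loss. However, the parent and complemented samples pass through the same filters and retain a clear peak. Adsorption could lower the reported concentrations or conceal a trace in the mutant, but is unlikely to create the contrast. Pyocyanin also becomes reduced in dense, oxygen-poor cultures, including during centrifugation. It reoxidizes readily in air once the cells are removed, so filtration and mixing should restore the measured form. It remains soluble in 50% methanol, and although that solvent can broaden early C18 peaks, matched calibrants would behave similarly.

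The mutant's medium is chemically different, because the blocked pathway can accumulate a reactive methylated intermediate and red derivatives. These could suppress ionization, but erasing a normally abundant metabolite would require extreme suppression, and the internal standard offers a check on gross effects. Related phenazines could also share a mass with pyocyanin, near m/z 211, but matching both retention time and fragments makes misidentification unlikely. Medium blanks address contributions from LB, while carryover would tend to add a peak to the mutant.

On the biological side, equal growth argues against a simple density or quorum-sensing explanation. Restoration by complementation makes a secondary mutation or a polar effect unlikely. The claim is also suitably narrow, since it concerns accumulation in these cultures and does not assert that the experiment proves the enzyme's chemistry.

I would go ahead as planned and accept the conclusion with high confidence. Pyocyanin accumulation under these conditions depends on phzS, with the mutant's result meaning that any remaining pyocyanin is below the method's detection limit.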